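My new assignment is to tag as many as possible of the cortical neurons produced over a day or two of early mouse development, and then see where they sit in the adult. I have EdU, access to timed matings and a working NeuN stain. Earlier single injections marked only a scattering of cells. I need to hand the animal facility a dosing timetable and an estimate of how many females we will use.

My instinct is to inject so often that no S phase slips past, but I need grown offspring, and perinatal death will limit me sooner than coverage will. With embryo collection I would only have tissue toxicity to worry about.

So I'll request ICR mothers, each covering a single day, at 15 mg/kg intraperitoneally. For E10.5–E11.5 I can give six injections at four-hour intervals and budget for roughly 40% loss. For E11.5–E12.5 that pattern risks practically all the pups, so I'll give four at six-hour intervals. These are starting points for one strain and dose, and the later schedule's survival rate is uncertain. A pilot followed through nursing will set my numbers, and frequent stillbirth or abandonment will push me toward fewer, more widely separated injections.

Then I'll measure coverage. Newborn subplate should show something like five times the labeling of a one-pulse control. In adults I'll take the proportion of NeuN-positive cells with EdU in my layer, at several rostrocaudal positions. I won't claim saturation by adding the two days together, since daughter cells inherit label.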